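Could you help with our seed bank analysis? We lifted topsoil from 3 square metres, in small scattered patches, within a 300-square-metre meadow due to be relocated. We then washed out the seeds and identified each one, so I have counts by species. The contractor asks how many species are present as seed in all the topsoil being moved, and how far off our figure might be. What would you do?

Most people would fit a logseries, scale it up and attach Fisher's variance for a species count. Unfortunately, that variance stops growing near α ln 2 and never registers that you washed just one part in a hundred. Even if the model is right, you need a standard error some three to five times bigger. Here is my plan.

Begin by testing the fit with chi-squared. Species with one seed should be about twice as common as those with two.

Next, use your s species and n seeds to find the diversity parameter α from s = α ln(1 + n/α). Your areas give ω = 3α/n and a total of S = α ln(1 + 300/ω).

Most importantly, derive the uncertainty from those same observations. Let U = S − s, x = 3/(3 + ω) and X = 300/(300 + ω), and compute V ≈ U + (U/α − X + x)²α/(s/α − x).

Send the contractor S ± 1.96√V, explaining that it presumes a meadow-wide logseries and makes no allowance for seeds clustering near parent plants.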